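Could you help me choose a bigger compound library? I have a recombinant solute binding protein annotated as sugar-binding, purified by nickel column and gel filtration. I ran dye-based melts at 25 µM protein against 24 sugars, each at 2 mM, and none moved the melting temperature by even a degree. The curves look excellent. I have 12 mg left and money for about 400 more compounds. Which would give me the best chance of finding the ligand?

Hold the order, because you have not yet excluded those 24 sugars. Your protein may have come through both columns holding a sugar from the culture. You might expect 2 mM ligand to stabilise it regardless, as equilibrium theory does. In practice, a true ligand can give nothing before thorough dialysis and around 10 °C afterwards.

1. Save an untreated aliquot. Dialyse the rest through four changes of strongly stirred buffer, since rebinding makes removal slow.
2. Rerun your original plate with both samples, and fill any gaps in your sugar coverage.
3. Should it stay flat, denature in 6 M guanidine hydrochloride, refold over two dialyses and filter. Check for a cooperative melt and screen again.
4. Take anything shifting by about 2 °C or more, plus related sugars, to titration calorimetry. A stoichiometry well below one calls for further stripping.
5. Buy other compound classes if stripped protein still ignores the sugars.

Nobody knows how often carryover is responsible, but your paired samples will show whether dialysis matters here.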